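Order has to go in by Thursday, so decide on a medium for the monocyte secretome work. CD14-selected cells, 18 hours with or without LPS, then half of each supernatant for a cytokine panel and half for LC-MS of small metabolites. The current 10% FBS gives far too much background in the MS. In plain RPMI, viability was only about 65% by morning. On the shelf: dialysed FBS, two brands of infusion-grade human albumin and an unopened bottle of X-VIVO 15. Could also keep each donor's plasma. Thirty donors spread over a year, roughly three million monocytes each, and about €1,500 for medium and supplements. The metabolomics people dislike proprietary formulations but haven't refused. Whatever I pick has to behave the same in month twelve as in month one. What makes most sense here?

I'd order phenol-red-free RPMI and supplement it with one lot of infusion-grade human albumin, starting at 0.5%. That gives the metabolomics people a known formulation, should improve survival, and can be held constant for a year well within your budget.

The catch is that infusion albumin usually contains caprylate and often N-acetyltryptophan, both prominent in LC-MS. Read the two labels and favour the brand with fewer stabilisers. Dialyse enough for the entire study against endotoxin-free saline, sterile filter, check endotoxin and freeze single-use aliquots at -80°C. Some bound caprylate will remain, but it will be consistent. At a million cells per ml you need only about 100 ml of culture altogether, so 2 g of albumin covers pilots and blanks generously.

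Before Thursday, if you can get cells, run one donor overnight in both albumins, 2% dialysed FBS and X-VIVO 15, with 10% FBS as the benchmark. Look for viability above about 85%, low unstimulated TNF and a clear LPS response, and send medium blanks for MS. Albumin supplies no LPS-binding protein, so expect to need 10 to 100 ng/ml LPS. Confirm the result with the dialysed albumin before starting donors.

If survival or the response is poor, my fallback is 2% dialysed FBS from a single lot. X-VIVO 15 is worth choosing only if both fail, because undisclosed ingredients complicate metabolite identification. I'd skip autologous plasma, which brings back the background and makes it different for every donor.

On Thursday, order single lots of glutamine-free RPMI with sufficient shelf life, albumin and LPS, plus glutamine to freeze and add fresh. Set aside the dialysed FBS too. With every donor, incubate a cell-free medium well alongside the cultures, then store everything at -80°C and run the MS in randomised batches with a pooled quality control sample, so that instrument drift doesn't masquerade as donor variation.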